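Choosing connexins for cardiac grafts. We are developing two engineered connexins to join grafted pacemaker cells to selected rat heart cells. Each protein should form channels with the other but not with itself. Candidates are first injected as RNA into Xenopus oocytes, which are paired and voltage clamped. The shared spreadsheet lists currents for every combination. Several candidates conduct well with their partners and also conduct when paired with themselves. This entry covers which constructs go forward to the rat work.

1. Keep the oocyte self-couplers for retesting. A connexin can self-couple in oocytes without doing so detectably in mammalian cells, so rejecting it now may waste a usable protein. Evidence for this is thin, so check each candidate.

2. Co-plate HEK293FT populations carrying green-tagged and far-red-tagged connexins. Docking transfers label, so score 100 × dual-labelled cells / transfected cells by flow cytometry, excluding doublets. Run about six replicates against self, partner, Cx36 and Cx43, alongside known incompatible pairs.

3. Confirm membrane localization, because failed trafficking imitates selectivity.

4. Dual patch about ten pairs per condition in mammalian cells lacking Cx43 and Cx45, since native channels mask added current. Untransfected knockout pairs define background.

5. Let these results decide. Advance partners that couple together while both self-pairings stay at background, provided the uncertainty excludes leakage that would disturb pacing. Redesign if unwanted coupling persists.

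6. In rats, compare each variant on both sides with the intended pair and untreated animals. Record coupling directly if weak leakage matters, because heart rhythm could miss it.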